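Dear student,

Change a cortisol sensor's temperature and it can fall silent, although its DNA strands still catch the hormone. The electronics detect a change of shape upon binding, and temperature probably alters the shape that the empty strands start from.

Heparin chemists meet something similar. When an enzyme won't clip a fragment's end sugar, they infer a blocking sulfate. Yet many fragments without that sulfate also resist, some probably because the neighbouring sugar doesn't suit the enzyme. Both tests demand something beyond the property being tested. Now to your project.

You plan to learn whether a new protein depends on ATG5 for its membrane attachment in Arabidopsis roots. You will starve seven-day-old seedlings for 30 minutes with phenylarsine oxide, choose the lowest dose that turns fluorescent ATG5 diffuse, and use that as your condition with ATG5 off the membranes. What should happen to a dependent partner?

Your test also makes a second demand, that bound molecules crowd together. Anything bound too sparsely to outshine its surroundings will pass for free. Attachment here corresponds to catching cortisol, and clustering to the shape change. So a dependent partner could stay on membranes, and you would wrongly call it independent.

Indeed, this inhibitor removes most puncta while ATG5 increases in the membrane fraction, perhaps on tiny stalled structures. Images alone put the block too early. Fractionate uninduced, starved vehicle and starved inhibitor roots, treated exactly as for imaging. Homogenize without detergent, clear, and spin at 137,000 × g for 20 minutes. Blot lysate, supernatant and pellet for ATG5 and ATG18, and measure ATG8 lipidation separately. Adopt a treatment for your purpose only if ATG5 leaves the pellet.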